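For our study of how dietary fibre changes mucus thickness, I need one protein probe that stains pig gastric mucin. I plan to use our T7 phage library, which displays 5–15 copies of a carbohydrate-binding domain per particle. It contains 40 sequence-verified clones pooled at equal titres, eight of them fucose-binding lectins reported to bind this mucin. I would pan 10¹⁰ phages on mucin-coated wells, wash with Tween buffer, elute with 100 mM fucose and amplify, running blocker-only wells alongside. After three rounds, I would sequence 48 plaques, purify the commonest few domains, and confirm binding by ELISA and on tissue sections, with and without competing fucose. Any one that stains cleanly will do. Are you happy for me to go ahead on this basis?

Panning earns its keep by pulling rare binders out of enormous libraries, so I first want to see how it behaves with only forty clones. Each starts at about 2.5 × 10⁸ particles, and a fifth of the pool is already reported to bind. Even very poor recovery would leave plenty of each, so losing the binders by chance is not a serious worry.

Competitive elution is less obvious. Free sugar readily displaces a single weak lectin contact, but a particle with 5–15 domains on densely glycosylated mucin can rebind before it escapes. The tightest binders might therefore stay in the well. However, 100 mM is far above the usual micromolar to low millimolar dissociation constants of such lectins, and only one of eight candidates needs to come off. Missing the strongest would matter for an affinity ranking, whereas here I want a stain that fucose can compete away.

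Could that same avidity select a domain too weak to work once purified? It could, but mucus in a section also offers densely packed ligand, many lectins form oligomers on their own, and several domains will be tested as purified proteins. A failure of that kind would be visible before anyone measured a thickness.

Then there is amplification, which may favour fast growers over three rounds. That makes plaque frequency a poor measure of affinity, but nothing in the plan depends on it being a good one. Plastic or blocker binders have no particular reason to elute with fucose, and the blocker-only wells will show that background. Forty-eight plaques are too few to survey the library and ample to find its commonest survivors.

Finally, purified mucin on plastic may present its glycans differently from mucus in tissue. The sections, with and without fucose, test that directly. I could skip panning and purify all eight lectins, but that trades a few days of quick T7 rounds for more protein preparations, with no clear gain.

I am fairly confident this will deliver a usable probe. Yes, go ahead as planned.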